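Read hastily, a labelling plateau makes a maize leaf's photosynthetic malate pool look too large. Feed the leaf carbon-13 dioxide, wait for labelling to level off, and the figure probably includes other malate that slowly picked up label.

Calipers on a mouse's cheek likewise pinch muscle along with a small tumour, and can report a respectable volume where there is almost no growth. Repeating the reading only repeats the error. Both numbers include more than their names admit.

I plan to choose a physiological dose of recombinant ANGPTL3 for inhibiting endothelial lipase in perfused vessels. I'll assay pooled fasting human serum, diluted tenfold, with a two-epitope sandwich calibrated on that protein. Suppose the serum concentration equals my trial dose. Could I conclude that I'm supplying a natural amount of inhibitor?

I'd be crediting a whole signal to one working form, and anything else detected would inflate it. My cheek muscle is full-length monomer, which dominates serum and appears unable to inhibit the lipase. Recombinant protein is mostly active trimer, so my dose would probably be over twice the natural one.

I'll match trimer concentrations instead, using one monoclonal for both capture and detection, since a captured monomer has no second site to offer. Size-fractionated serum should give one early peak. A wild-type spike should raise it, and the trimerisation-defective mutant L124A should barely change it.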